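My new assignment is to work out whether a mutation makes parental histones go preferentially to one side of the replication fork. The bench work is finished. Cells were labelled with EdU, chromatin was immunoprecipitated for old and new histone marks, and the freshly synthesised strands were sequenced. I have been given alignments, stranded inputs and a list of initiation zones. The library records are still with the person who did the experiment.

I need those records before I label anything leading or lagging. It is tempting to sketch a Y-adapter and conclude that read 1 must equal the nascent strand, yet that argument can fail in SCAR-seq without leaving any visible trace. IDT xGen UDI-UMI adapters are said to deliver the complementary strand.

My rule, with F and R counted from read 1, will be as follows. If that read matches nascent DNA, I keep (F − R)/(F + R). If the records say xGen UDI-UMI, I negate it to get (R − F)/(R + F), unless an upstream step has done so. Some other UMI adapter would not be grounds for negating, since the claim concerns one product and traces back to its manufacturer without a mechanism.

I should also request a sample of established bias that went through the same kit and code. Ideally that is MCM2-2A H4K20me2, whose leading preference should climb from negative to positive across initiation zones. Comparing my unknown mutant with fork directionality cannot substitute, because either sign would look biologically plausible.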